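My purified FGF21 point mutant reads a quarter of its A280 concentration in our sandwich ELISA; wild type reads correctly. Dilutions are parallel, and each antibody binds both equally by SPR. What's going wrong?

My best bet is that the sandwich gives less signal per molecule of mutant, possibly because capture alters the detection epitope. Separate binding doesn't test detection of captured protein, and a constant fourfold bias leaves dilutions parallel. Test the full sandwich by SPR, comparing detector binding per unit of captured mutant and wild type.

The A280 could also overstate how much FGF21 is there, because of contaminating protein, nucleic acid or scatter. Run equal A280 loads of both on a Coomassie gel, reduced and non-reduced, and scan from 240 to 340 nm. If the mutant band is weaker, repurify or quantify by densitometry.

If the bands match, check for aggregation by size exclusion and assay the fresh monomer peak. Dilute in BSA-containing buffer in low-bind tubes to exclude adsorption.

If clean monomer still reads low, use it as the mutant's own standard. Divide earlier readings by its response factor (ELISA reading over known concentration, currently 0.25), provided that is constant across dilutions.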